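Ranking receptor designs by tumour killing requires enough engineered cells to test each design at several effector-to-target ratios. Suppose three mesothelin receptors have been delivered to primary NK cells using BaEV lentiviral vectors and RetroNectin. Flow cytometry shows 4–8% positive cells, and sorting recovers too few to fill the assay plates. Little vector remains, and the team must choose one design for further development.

Solve the cell shortage first by raising viscosity, which helps more than extra vector or RetroNectin. Repeat each transduction for 24 hours in methylcellulose medium measuring 3 centipoise at 37°C after all additions, then wash. The benefit declines above that viscosity. Drop RetroNectin, since it contributes nothing further. With BaEV, whose receptors are plentiful on NK cells, yields can rise around fivefold without evident harm to viability or killing. Support comes from few donors, so retain a plain-medium control. Around day nine, sort and rank the designs using equal numbers of viable positive cells.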